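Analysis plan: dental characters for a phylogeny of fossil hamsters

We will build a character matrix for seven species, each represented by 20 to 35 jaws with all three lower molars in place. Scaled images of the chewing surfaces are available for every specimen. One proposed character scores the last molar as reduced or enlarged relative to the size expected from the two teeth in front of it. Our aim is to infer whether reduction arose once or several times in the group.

Every species will be scored twice, once by crown length and once by crown area, using identical jaws. Width can change along a row differently from length, so a long, narrow tooth may be enlarged by one measure and reduced by the other. Neither measure is established as superior, and using just one could make the inferred history depend on that choice.

We will average replicate readings of maximum length and width and multiply them for area. For each measure, we will calculate individual deviations, D = (M3 − 2M2 + M1)/M1, and a 95% bootstrap interval for the species mean.

A species will be labeled simply reduced only if both intervals lie below zero, and enlarged only if both lie above. Otherwise, we will list each outcome under its measure and inspect width ratios for shape differences. Reversal is documented in only one species, so we will not presume it.

The two scorings will be mapped onto the tree separately. If they imply different numbers of origins, both histories will be reported. Our samples are too small for variance tests.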